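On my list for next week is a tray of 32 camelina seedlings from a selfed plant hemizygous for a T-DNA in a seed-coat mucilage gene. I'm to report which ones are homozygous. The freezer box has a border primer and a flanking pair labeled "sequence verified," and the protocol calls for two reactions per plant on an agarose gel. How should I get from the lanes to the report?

A rushed report could say "no homozygotes" with several sitting in the tray. At one camelina site, plants with both copies interrupted still give a wild-type-sized band from a related locus, presumably a homeolog. The label on my primers is no protection, because such primers give the correct sequence in hemizygotes.

I should get about 24 carriers, comfortably over the 12 I need. If roughly eight lack the flanking band, I'll report from the gel.

If few or none do, I'll get two reads from every two-band seedling, flanking and junction, and add a wild-type flanking read. I'll compare them over genomic bases that separate the related copies. A seedling whose reads agree is supported as hemizygous. One whose flanking read consistently departs from the junction read, while the wild type agrees, is probably homozygous.

Agreement in every carrier would make me suspect an abnormal insertion and ask for another line. Off-target reads mean new primers, farther apart and with more 3' mismatches to the homeologs. Once wild type and on-target siblings amplify with those, I'll report the carriers that don't as homozygous.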